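An immunologist would naturally assume that a mouse missing two kinds of T cell must fare worse than a mouse missing one. Yet in some viral infections, removing either kind reduces survival, while removing both leaves it near normal. Nobody knows why, though each may keep the other from doing damage. The general point is that you can't always subtract parts one by one, because those left behind may act differently.

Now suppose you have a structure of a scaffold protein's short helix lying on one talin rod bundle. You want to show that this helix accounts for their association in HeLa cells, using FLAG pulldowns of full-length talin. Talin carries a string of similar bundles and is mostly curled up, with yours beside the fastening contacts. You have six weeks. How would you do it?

Notice that your bundle may have two jobs, doing something itself and restraining its neighbours. Take away any such part and you measure its loss together with their release. The bundle is like the depleted cells, and the other bundles like the cells that remain, though the resemblance is only one of pattern. Delete it, see binding persist or grow, and you might decide that the helix is irrelevant.

Deleting a proven talin site really can bring down more partner than wild-type does, and so can a destabilising point mutation. Wild-type is probably masked, with more binding hidden than your one site supplies. So work from the partner's side. Replace the helix's most buried hydrophobic residues with alanine, which should disable it at every bundle. Run at least three pulldowns, normalised to captured bait, with a tag-only control. If you include the deletion, check that the helix mutation wipes out whatever it gains.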